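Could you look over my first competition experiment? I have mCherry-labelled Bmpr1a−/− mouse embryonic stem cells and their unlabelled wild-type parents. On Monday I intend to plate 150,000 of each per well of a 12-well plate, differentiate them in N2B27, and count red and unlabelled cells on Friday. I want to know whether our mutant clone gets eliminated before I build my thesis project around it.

A quick run at that density could wrongly suggest that your clone escapes, because crowding weakens elimination of Bmpr1a−/− cells. Proline depletion is one possible reason, though unproven. Start with 40,000 of each genotype and feed daily. Labs differ on this trend, so test 40,000, 80,000, 160,000 and 320,000 total cells, each with monocultures at the same total. On days three and four, divide mutant fold expansion (final over seeded) in coculture by that in monoculture. Values below one indicate elimination. If the ratio rises with density, adopt a lower density that keeps monocultures healthy.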